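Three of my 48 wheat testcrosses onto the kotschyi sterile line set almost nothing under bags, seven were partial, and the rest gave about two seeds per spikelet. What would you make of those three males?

Those three are most likely maintainers, and my first bet is that they carry the 1RS.1BL rye translocation. The main restorer for kotschyi cytoplasm, Rfv1, sits on 1BS, so most ordinary wheats restore, while those with that arm replaced by rye generally don't. A non-restoring allele on an intact 1BS is possible but rare.

Check their pedigrees and run a rye 1RS marker alongside a wheat 1BS marker. Include the seven partial males, and look at their testcrosses plant by plant. A mix of sterile and fertile plants suggests a heterozygous or mixed male, whereas uniformly partial set suggests weak restoration in that cross.

Before classifying the three, stain pollen from their F1s and hand-pollinate a few ears with good pollen. Aborted pollen with good crossed seed set confirms male sterility. Resow about ten plants of each beside a well-restored cross, especially if they flowered at a different time from the rest, since heat under bags can also empty ears.

If any has an intact 1BS, reserve judgement, because a working restorer can fail in the F1, for unknown reasons, yet restore after backcrossing. Pollinate that F1 with a 1RS.1BL maintainer and bag the progeny carrying 1BS. Seed set matching your well-restored cross indicates a working restorer.

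If they lack 1BS or the sterility persists, and they are good agronomically, they are useful candidates for new A-lines through five or six backcrosses. Bag ears every generation and keep only families with no selfed seed, because even slight leakiness will cost you hybrid purity.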